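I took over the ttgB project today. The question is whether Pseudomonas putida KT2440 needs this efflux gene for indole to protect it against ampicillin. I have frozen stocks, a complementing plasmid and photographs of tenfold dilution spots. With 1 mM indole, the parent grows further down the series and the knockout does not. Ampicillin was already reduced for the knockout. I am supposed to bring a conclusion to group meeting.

All I can say so far is that protection was not detected at 1 mM. The antibiotic was tailored to the knockout, but the indole was chosen for the parent. What if this strain simply needs less? Efflux mutants can, though that rests on qualitative evidence mainly from P. aeruginosa, so I should allow for either direction.

I'll pour ten plates per strain, covering 0, 0.1, 0.25, 0.5 and 1 mM indole with and without that strain's ampicillin dose. I need five sealed tubs to keep vapour from crossing between concentrations, and I'll count everything at 24 hours.

Calling the drug count divided by the drug-free count S, I'll plot log10[S(i)/S(0)] for each indole dose i. Blank spots go in as detection limits, and I'll mark any dose where indole itself hurts growth. If the line is flat, I'll add 0.05 mM, 2 mM if the cells tolerate it, and ampicillin doses on either side.

A repeatable rise anywhere would tell me ttgB is not strictly required. I will argue for a requirement across this range only if nothing protects and the plasmid brings the response back.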